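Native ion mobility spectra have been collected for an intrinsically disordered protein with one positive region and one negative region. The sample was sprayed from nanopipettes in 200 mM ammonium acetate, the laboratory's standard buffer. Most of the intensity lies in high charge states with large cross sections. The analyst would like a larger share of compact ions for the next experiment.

Such spectra arise when dissolved ions screen the attraction between oppositely charged regions. The chain opens, takes more charge during spraying, and stays extended.

**1. Does a volatile buffer count?**

Yes. It screens before it evaporates, so include it in the ionic strength, I = ½Σcᵢzᵢ², where c is each ion's concentration and z its charge.

**2. Would adding NaCl help?**

Probably not, because extra screening outweighs compaction by sodium adducts.

**3. What should change?**

Use about 20 mM ammonium acetate without NaCl. Evidence comes from one protein, so check that the compact fraction, summed over all charge states by intensity, rises.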